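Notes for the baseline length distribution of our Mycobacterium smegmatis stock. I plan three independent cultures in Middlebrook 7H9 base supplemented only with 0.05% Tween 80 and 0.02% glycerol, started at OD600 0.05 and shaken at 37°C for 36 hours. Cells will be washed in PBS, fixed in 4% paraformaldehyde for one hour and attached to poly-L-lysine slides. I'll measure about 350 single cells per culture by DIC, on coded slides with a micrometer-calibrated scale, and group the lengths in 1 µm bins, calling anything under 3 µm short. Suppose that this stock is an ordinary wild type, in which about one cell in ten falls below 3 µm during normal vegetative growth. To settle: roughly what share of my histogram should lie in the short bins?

Cell length reflects the balance between elongation and division. When M. smegmatis runs short of carbon, elongation slows while division continues for a time, producing shorter cells. Could this recipe set the short fraction itself?

It very probably will. The glycerol is a tenth of the usual 0.2%, and there is no glucose supplement. At 0.2 g/l, it supports only a few tenths of an OD unit, as a rough estimate, with Tween and the glutamate in the base adding some further growth. Starting at 0.05 and doubling every three to four hours, the cultures should be carbon-limited well before 36 hours. All three will share this, so their agreement would not expose it.

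I should expect well over 10% below 3 µm, possibly a majority, although the exact share needs measuring. That histogram would describe starved cells. For a vegetative baseline, I will use 0.2% glycerol with ADC and harvest during confirmed exponential growth, at about OD600 0.4 to 0.6, where roughly 35 of 350 cells should be short.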